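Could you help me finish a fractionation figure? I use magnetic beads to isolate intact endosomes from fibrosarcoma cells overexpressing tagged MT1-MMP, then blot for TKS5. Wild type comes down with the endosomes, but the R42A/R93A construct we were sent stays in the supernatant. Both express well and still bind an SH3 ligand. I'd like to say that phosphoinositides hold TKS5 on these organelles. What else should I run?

Split that mutant first, because it disables two PX functions, and intact SH3 binding checks neither. Run R42A and R93A separately through your isolation, lipid strips and MT1-MMP co-immunoprecipitation, keeping expression matched and normalising to endosome recovery.

Expect R42A to lose detectable lipid binding yet largely retain MT1-MMP association and stay with the endosomes. R93A should keep most lipid binding but lose the association and shift into the supernatant. That pattern would point to mainly partner-dependent recruitment. Until you have checked, say only that co-isolation requires an intact PX domain.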